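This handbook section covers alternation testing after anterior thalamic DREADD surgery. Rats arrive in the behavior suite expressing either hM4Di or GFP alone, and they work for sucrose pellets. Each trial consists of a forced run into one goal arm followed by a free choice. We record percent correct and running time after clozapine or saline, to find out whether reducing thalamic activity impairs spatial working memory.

A correct choice can rest on landmarks, direction, or features of the arms themselves. Partly inhibited rats may therefore score normally using whichever remains available. Wiping only reduces odor, so schedule a rotated condition for every cohort.

1. Use a rotatable, symmetrical cross maze among prominent landmarks. Four arms let the start remain south after turning.
2. Give about twelve standard sessions of eight trials, then at least four drug-free rotated sessions, so that novelty cannot explain errors.
3. Block north and run the sample from south. Lift the rat out and turn the maze 90° or 180° either way, which makes all intramaze cues unreliable.
4. Balance angle, direction, and sample side, with at most two identical values consecutively. Constant half-turns would teach rats to re-enter the same physical arm.
5. Block the new north arm, release from south, and reward the room location opposite the sample. Match handling and delay, ideally about 10 seconds, so that only rotation distinguishes conditions.
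6. Counterbalance drug and task order. Test virus by drug within each task, and require the three-way interaction before calling a deficit rotation-specific.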